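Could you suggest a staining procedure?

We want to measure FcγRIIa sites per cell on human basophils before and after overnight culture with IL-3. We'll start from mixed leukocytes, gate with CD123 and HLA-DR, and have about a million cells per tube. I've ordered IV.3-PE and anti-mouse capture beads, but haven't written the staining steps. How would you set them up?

Start from the fact that you must fill every target site on a cell that displays much more of a sister protein. Pushing an antibody that hard can bring its lower-affinity binding into play, and that contribution won't cancel between conditions if the sister protein changes. Yours is FcγRIIb. It could raise both counts, and any effect of culture on IIb would pass for regulation of IIa.

Saturating IV.3 can stain IIb, so mask it in every measurement tube at both time points. Wash the cells into azide buffer on ice and add a validated Fc block, such as Human TruStain FcX. Next give unlabelled anti-IIb 2B6, the aglycosylated N297Q form, about 15 minutes at 10 µg/mL. Don't wash it out. Add IV.3, titrated to saturate cells and beads, with your gating antibodies for 20 minutes, and wash cold.

This hasn't been everyone's experience, so try aliquots without 2B6 as well. A working block should take B cells to about background and leave monocytes essentially as they were.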